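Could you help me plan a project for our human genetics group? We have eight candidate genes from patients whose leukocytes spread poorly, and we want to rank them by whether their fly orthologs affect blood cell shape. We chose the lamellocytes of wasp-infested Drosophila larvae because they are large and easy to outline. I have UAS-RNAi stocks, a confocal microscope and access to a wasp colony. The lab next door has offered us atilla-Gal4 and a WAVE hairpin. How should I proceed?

Order Tep4-Gal4 (Bloomington 76750) first. Although known as a progenitor driver, it is also active in lamellocytes, more strongly than atilla-Gal4. The latter starts only during differentiation, and these cells form within about two days, so leftover protein could make you dismiss a good candidate.

Replace the WAVE control too. Losing WAVE or Arp2/3 deforms plasmatocytes but leaves lamellocytes looking normal.

1. Cross Tep4-Gal4, preferably carrying UAS-Lifeact-GFP, to at least two RNAi lines per ortholog. Start at 25°C.
2. Include luciferase RNAi as the negative control and frl, Rac2 or Cdc42 RNAi as the positive control, which should give stellate lamellocytes.
3. Infest the larvae and bleed them at third instar. Leave out prepupae, whose lamellocytes are larger and more elongated.
4. Let the cells spread for one hour on glass coated with 0.5 mg/ml concanavalin A. Fix, then stain with phalloidin and anti-Atilla.
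5. Measure area and circularity (4π × area / perimeter²). Score dorsal ruffles separately, since they can increase within a normal outline.
6. Wherever you have an antibody, stain for the target, especially before ranking a gene as negative. Signal should largely vanish from lamellocytes and remain in adjacent plasmatocytes.
7. Check that Atilla and GFP intensities match the negative control, to guard against changed identity or driver activity.

Depletion with this driver is established for Frl and WAVE, so your targets need their own checks. Its advantage over other drivers rests on reporter brightness, and the benefit of starting early has not been isolated. You can compare drivers yourself by crossing each to the same nuclear reporter and measuring background-normalized intensity in lamellocytes.

If a hairpin lowers lamellocyte numbers, progenitors may need that gene, and your neighbors' later driver becomes useful for a retest. Run an encapsulation assay before describing any hit as an immune defect.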